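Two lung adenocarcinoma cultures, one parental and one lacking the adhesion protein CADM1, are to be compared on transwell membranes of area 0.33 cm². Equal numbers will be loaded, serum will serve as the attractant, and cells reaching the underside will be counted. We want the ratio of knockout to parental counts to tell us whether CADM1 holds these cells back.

A junction can restrain only a cell that has formed one, and dissociated cells start with none.

As a simple model, let free cells and knockouts cross with probability p. Let a fraction f of parental cells have junctions, which reduce that probability by a fraction s. From N cells, we expect Np knockouts and Np(1 − fs) parental cells to cross, giving

R = 1 / (1 − fs).

Loading a fresh suspension over serum makes f nearly zero, so R approaches one however large s is. To reveal s, we must raise f before the gradient begins.

That requires neighbours, so seed 120,000 cells/cm² × 0.33 cm², or about 40,000 washed cells. It also requires time, so hold them on the membrane for 12 hours with both chambers free of serum, insulin and IGF1. Then place the insert over 10% serum, fix after 6–24 hours according to the line's speed, and compute R within each experiment.

Whether starvation raises f in this line needs testing. Confirm junctions by staining viable parental cells before interpreting R near one as no restraint.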